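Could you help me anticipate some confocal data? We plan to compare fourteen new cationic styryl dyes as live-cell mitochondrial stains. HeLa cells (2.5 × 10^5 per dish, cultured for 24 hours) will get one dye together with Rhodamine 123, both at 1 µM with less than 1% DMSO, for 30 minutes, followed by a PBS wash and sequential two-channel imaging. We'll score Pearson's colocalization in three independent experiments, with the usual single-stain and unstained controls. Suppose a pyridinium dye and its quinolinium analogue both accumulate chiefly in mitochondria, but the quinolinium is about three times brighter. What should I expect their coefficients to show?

I start from what Pearson's coefficient measures, which is how well two channels vary together across pixels. Multiplying one channel by three leaves it unchanged. Brightness would matter if the pyridinium signal were close to the noise or the quinolinium saturated the detector, but a threefold difference is easily accommodated by ordinary acquisition settings.

Could I be looking at dying cells? Lipophilic cations can depolarise mitochondria, but to distort the comparison, one dye would have to do so substantially within about 30 minutes at 1 µM. That is a mild exposure for this kind of stain, and both dyes are stated to accumulate chiefly in mitochondria. Serious depolarisation would also show itself as weak, diffuse Rhodamine 123 staining, so I think this is unlikely.

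I also consider bleed-through, since styryl dyes have broad spectra and could correlate with themselves across channels. Sequential imaging reduces this, and the single-stain controls will show whether enough remains to matter.

I expect both coefficients to be high and similar, roughly 0.8 to 0.9, perhaps with a slight edge for the quinolinium from its better signal-to-noise ratio. Its threefold advantage will show in intensity or in the lower laser power it needs, with little effect on colocalization.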